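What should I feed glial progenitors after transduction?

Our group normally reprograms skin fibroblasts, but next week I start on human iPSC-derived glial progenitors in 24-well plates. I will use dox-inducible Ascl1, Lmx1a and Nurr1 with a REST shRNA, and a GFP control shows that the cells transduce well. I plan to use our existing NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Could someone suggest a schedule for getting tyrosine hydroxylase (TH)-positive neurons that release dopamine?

Best answer: TH yield depends heavily on matching the medium to the starting cell, and CHIR99021 pushes it in opposite directions in fibroblasts and glial progenitors. Your planned medium will make neurons, but few will express TH. Expect something like ten times the TH efficiency from B27/Neurobasal without the cocktail.

1. The day after transduction, give 2 µg/mL doxycycline in glial medium, and keep it present to the end.
2. Switch to Neurobasal plus B27 on day 3. Simply taking additives out of NDiff227 leaves you with a poor base.
3. Supply 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. These doses are conventional and may not be optimal.
4. Skip all five cocktail components you listed. Do not compromise with an early week of CHIR99021, because that also reduces TH efficiency.
5. Since your line is new, cross the bases (B27/Neurobasal, N2/DMEM/Neurobasal and NDiff227) with full cocktail, cocktail lacking CHIR99021, and no cocktail. Repeat with independent batches. The evidence comes from one laboratory, and the leading options could swap places in your hands.
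6. On day 14, count TH-positive cells per well and divide by TAU-positive neurons, reporting both values. TAU alone tends to look similar across media.
7. Confirm identity with DDC, and assay potassium-evoked dopamine release at about three weeks. Pacemaker firing may still be missing at five weeks, so do not call the cells mature.
8. Stain for Ki67 and GFAP. Expect roughly double the share of dividing cells in the simpler medium. Higher glial transcripts in bulk RNA may just reflect that mixture.

Keep a separate recipe for your adult fibroblasts, which lose much of their neuronal yield without the cocktail. Give them Lmx1b, Foxa2 and Otx2 as well, and use 1:1 DMEM/F12:Neurobasal with N2 and every cocktail component except valproate.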